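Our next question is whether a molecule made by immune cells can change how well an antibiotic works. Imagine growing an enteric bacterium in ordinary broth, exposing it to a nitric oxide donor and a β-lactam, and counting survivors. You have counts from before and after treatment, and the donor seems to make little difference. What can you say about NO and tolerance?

Most people add more donor and eventually declare no effect, but all those attempts share one medium. These bacteria have flexible metabolism. When NO inhibits respiration, rich broth seems to offer other ways of sustaining proton motive force, and so killing continues. Push NO to lethal levels and it may even assist the drug.

Instead, keep your dose and set up growing cultures in two media, your broth and minimal salts with 0.4% glucose. In each, test nothing, donor, drug and both. Work out the fraction surviving, then subtract log10 survival with drug alone from log10 survival with both. That difference measures protection, and it can be far larger in glucose.

You need two checks. An uncoupler, about 50 µM CCCP, should protect even in broth without killing by itself. And 1 µM DiSC3(5), read after 15 minutes of NO against untreated and depolarized cells, tells you how far the electrical potential fell.

This picture rests on limited work with imipenem, so test your own drug, follow growth, and always say which medium your conclusion describes.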